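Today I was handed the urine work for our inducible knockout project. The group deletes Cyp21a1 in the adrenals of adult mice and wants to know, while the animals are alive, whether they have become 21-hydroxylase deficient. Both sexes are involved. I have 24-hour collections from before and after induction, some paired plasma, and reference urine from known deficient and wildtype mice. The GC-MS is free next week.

My first thought is to watch the product disappear by measuring tetrahydrocorticosterone. That would mislead me in males, where it is undetectable even with a normal enzyme. Every male would look successfully induced. I can use a fall as corroboration in females, but I need something else for the whole cohort.

What builds up, then? With no CYP17A1 in the adult mouse adrenal, it will be progesterone. My human training suggests pregnanediol, but mice attach more hydroxyls than that reasoning allows for. The compound known to flag deficiency in both sexes is tetrahydroprogesterone with three additional hydroxyls, thought to sit at 6, 11 and 16. A narrow method borrowed from the clinic might never record it, so this is the decision I most need to get right.

I will start with full scans of the reference urines, comparing genotypes one sex at a time and keeping every peak the human library fails to recognize.

I am looking for C21H34O5, which is nominally 366. In the methyloxime-trimethylsilyl derivative, the single ketone adds 29 and the four hydroxyls add 72 apiece, making 683. I expect fragments at m/z 652 and 562, although so far that is only arithmetic. Tetrahydrocortisol would give the same numbers, so I must check the retention index and the rest of the spectrum.

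Once I have a convincing mutant-enriched peak, I will choose a quantifier and a qualifier from what I see. I have no authentic standard, so my report will say that the structure is tentative and the amounts are semiquantitative.

Next I will set cutoffs for each sex and try them on genotyped mice that I did not use to set them. The evidence rests on one line at one age, and deletion in adulthood may behave differently. I will therefore run the before-and-after samples in full scan too, and check them against plasma progesterone before calling any animal deficient.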